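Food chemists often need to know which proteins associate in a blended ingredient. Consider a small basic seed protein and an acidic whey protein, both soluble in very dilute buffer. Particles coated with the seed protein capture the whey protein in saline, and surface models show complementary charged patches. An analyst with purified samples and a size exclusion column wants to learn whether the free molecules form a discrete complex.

The first run should be almost free of salt. Dissolved ions weaken attraction between patches, and chromatography continually separates molecules that let go. A coated particle may compensate through multiple contacts, whereas an individual pair may persist at 5 mM NaCl and largely separate at twice that. Reducing salt to 50 mM can therefore give a misleading negative.

Prepare 20 mM HEPES with 5 mM NaCl at pH 7.2 for dialysis, incubation and elution. Buffer ions also count toward ionic strength, I = ½Σcz², where c is concentration and z is charge. This HEPES adds about 7 mM, while equimolar phosphate adds over 40 mM.

Incubate a twofold molar excess of seed protein with whey protein for five minutes on ice, and inject only a clear mixture. Establish co-elution by electrophoresis, using separate injections as references. Uncomplexed seed protein may remain on the resin. Tolerate this, remove it with concentrated salt, and re-equilibrate fully.

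These figures have a narrow experimental basis, so repeat at 10, 20, 50 and 150 mM NaCl. Because low salt invites nonspecific pairing, seek independent confirmation by native mass spectrometry near 5 mM ammonium acetate. Association in the food itself requires separate testing.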